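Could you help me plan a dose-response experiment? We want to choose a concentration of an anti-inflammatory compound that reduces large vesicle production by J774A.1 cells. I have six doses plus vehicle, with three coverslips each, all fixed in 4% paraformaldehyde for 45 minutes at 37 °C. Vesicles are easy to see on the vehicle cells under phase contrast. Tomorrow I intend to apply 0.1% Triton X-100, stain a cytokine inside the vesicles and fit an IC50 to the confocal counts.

Change tomorrow's detergent first. Your planned step could clear vesicles from the vehicle cells, leaving little for the compound to reduce. Fixed vesicles can already let go at 0.01% SDS combined with 0.004% Triton.

1. Today, record vesicles per cell by phase contrast at every dose.
2. Prepare PBS with 0.0015% SDS and 0.0006% Triton. Leave it on for 8 minutes at room temperature, then wash just once, keeping the stream off the cells. Use no detergent afterward.
3. Try this on spare coverslips first, since it is not established for every marker. Look for cytokine signal above both an isotype control and an unpermeabilized sample.
4. Stain all groups identically, repeat the phase-contrast counts and divide by today's values to obtain retention.
5. Fit the curve, and also report the proportion of cells with vesicles.

Plan on keeping only about half, so absolute numbers will run low. A similar fractional loss at every dose leaves the IC50 largely unchanged. If retention varies with dose, the curve partly reflects vesicle fragility and should not decide your working concentration alone.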